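Skimming a T cell screen, I would wrongly read "didn't multiply" as "can't kill". Some receptors let cells destroy a tumour without measurably dividing, perhaps because division takes additional stimulation that the tumour scarcely provides.

I would misread motor proteins too. Their coverage of microtubules is judged by a diffraction line that depends on even spacing, so a bound but floppy motor looks largely absent. Both readouts attach a condition that the real activity needn't meet.

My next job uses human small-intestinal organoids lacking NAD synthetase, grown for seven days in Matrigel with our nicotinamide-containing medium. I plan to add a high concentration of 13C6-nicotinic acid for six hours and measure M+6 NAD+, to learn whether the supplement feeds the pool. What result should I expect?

I have attached a condition as well: the marked atoms must survive the journey. Any route that sheds them will be as invisible as an undividing killer or a floppy motor. I expect almost no M+6, and might wrongly call the supplement useless.

BST1 can replace the labeled base of nicotinic acid riboside with ordinary nicotinamide, which probably explains the unlabeled NAD+ gained by synthetase-deficient mouse gut. My organoids may lack enough enzyme or riboside, so I must check.

I'll run matched vehicle wells, quantify M+0, M+6 and total NAD+ per milligram of protein, and let the change in total decide. If the gain is M+0, I'll look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside before crediting exchange.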